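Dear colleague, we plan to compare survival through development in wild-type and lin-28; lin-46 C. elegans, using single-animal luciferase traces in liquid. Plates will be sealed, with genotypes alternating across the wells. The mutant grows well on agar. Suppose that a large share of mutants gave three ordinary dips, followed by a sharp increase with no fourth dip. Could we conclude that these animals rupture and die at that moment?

Evaporation at the plate edges is unlikely to create a genotype difference, since your plates are sealed and the strains alternate.

My concern is that one change in an indirect readout is being asked to establish both the site of an injury and the time of death. Knowing that a particular injury produces a signal doesn't tell you that every such signal comes from that injury. Other events may produce it and leave the animal alive.

Vulval bursting does make a worm brighter. Yet if you enter every increase as a rupture, you risk blaming the wrong organ, placing deaths too early, and overlooking an attempted fourth molt.

So no, the traces wouldn't support that conclusion. When a steep rise replaces an expected dip in this strain, it can mark failed shedding of the pharyngeal cuticle. That link rests on endpoint microscopy, and we don't know what produces the additional light.

End a run after the event and take the animals out of their wells, keeping track of which gave which trace. Take some mutants with four dips too. Your agar cultures won't serve, because the strain looks normal there. With DIC optics, look at the mouth for old cuticle still attached through the plug, and at the vulva for extruded tissue. Look also for retained late-stage embryos, which would argue that the mother didn't die at once. Report confirmed cases as shedding failures in liquid culture, and don't use the rise as their time of death.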